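Dear Tomas,

Checks that rest on one foundation tend to fail together, however many you run. Evolutionary biologists meet this when they infer ancestral proteins. With too few modern sequences, several late mutations can be mistaken for one early event. Alternative reconstructions from the same alignment inherit the gap, and so can endorse the same wrong date.

Hospital laboratories meet it when a blood culture triggers an alarm, two different stains show nothing, and yeast later grows. Possibly the cells are so sparse or clumped that the sampled drops contain none. In both fields, the second look reuses whatever limited the first. Keep that in mind for your cross.

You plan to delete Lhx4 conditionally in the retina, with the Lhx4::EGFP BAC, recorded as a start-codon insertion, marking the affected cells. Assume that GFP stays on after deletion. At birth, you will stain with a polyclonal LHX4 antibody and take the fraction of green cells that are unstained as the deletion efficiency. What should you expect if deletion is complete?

You choose cells by one signal and judge them by another, which works only if the first cannot generate the second. Your common foundation, like the alignment or the drop, is the reporter protein. It carries about 23 amino acids of LHX4, and deleting the native gene leaves those in place. If your polyclonal binds them, nearly every green cell will still stain. You would record almost no deletion, and might abandon a good knockout.

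Despite its description, this reporter is a fusion, and an antibody that sees it cannot independently report native protein. Before crossing, compare carriers with noncarriers for staining that spills out of the nucleus along with GFP. Confirm the junction by sequencing, and stain cultured cells expressing the fusion. If they are positive, measure deletion in mutants and controls that lack the BAC, or use an antibody against a deleted region absent from the fusion.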